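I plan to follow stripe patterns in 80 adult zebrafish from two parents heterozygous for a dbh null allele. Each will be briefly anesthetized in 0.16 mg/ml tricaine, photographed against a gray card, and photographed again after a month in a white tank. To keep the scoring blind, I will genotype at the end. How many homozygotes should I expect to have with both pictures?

Your final number depends on every genotype coming through the first session equally well, at a dose established in normal fish. Wherever one hidden subgroup is less tolerant of a measurement, taking it changes who is left to be measured again. Inheritance should give you about 20 homozygotes, give or take four, but you should expect fewer pairs of photographs. With roughly 60 siblings recovering as usual, you could easily put the gap down to poor adult viability.

The particular fact you need is that adult dbh homozygotes often die after 0.16 mg/ml tricaine, whereas they survive 0.08 mg/ml. The reason is unknown, and the lower figure rests on practical experience. They sometimes die around mating as well, so keep this cohort out of crosses between pictures.

To stay near 20, use the half dose for everyone at both sessions, beginning with the first fish. Mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Allow longer for each fish to settle, photograph it promptly, and move it straight into fresh water. Do not strengthen the bath for the slow ones.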